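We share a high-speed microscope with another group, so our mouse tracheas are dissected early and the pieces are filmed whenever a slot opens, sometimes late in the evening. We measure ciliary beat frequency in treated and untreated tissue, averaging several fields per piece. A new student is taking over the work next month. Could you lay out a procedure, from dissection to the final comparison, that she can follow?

Each frequency you record comes from cells that have been living in a dish since dissection, so it reflects the liquid and the wait as well as the treatment. In plain saline, beating ceases within hours. Potassium keeps it going, though it later slows. With glucose as well, it lasts twelve hours and speeds up by roughly a third. Pooling morning and evening recordings can therefore create or hide an effect.

Have your student follow these steps.

1. Weigh 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose, and make up to one liter. This gives 150 mM, 4.15 mM and 10 mM, respectively. Leave out calcium, magnesium and buffer unless the question requires extracellular calcium or pH control.

2. Use this liquid throughout, including dissection. Cold plain saline immediately silences over a third of the beating cells.

3. Keep waiting pieces at 37–37.5 °C without added CO₂. Several hours in the refrigerator can cost about half of the active cells.

4. Note the dissection time, and film a treated and an untreated piece from the same mouse in every slot. Finish within twelve hours, since longer use is unvalidated.

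5. Capture one second at about 300 frames per second to obtain frequency.

6. Capture ten seconds at 30 frames per second to count active cells and follow 1 µm beads. Divide each bead's net displacement by its path length. Fresh tissue scores above 0.9, whereas about 0.2 means Brownian motion, even if surviving cells beat normally.

7. Calculate the treated minus untreated difference within each pair, then summarize across mice.

The supporting evidence is small and covers only frequency. Before collecting real data, she should run a twelve-hour pilot beside L-15 with 10% fetal bovine serum, checking drift, flow, viability and pH. Some upward drift and late slowing of flow can occur in that medium too.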